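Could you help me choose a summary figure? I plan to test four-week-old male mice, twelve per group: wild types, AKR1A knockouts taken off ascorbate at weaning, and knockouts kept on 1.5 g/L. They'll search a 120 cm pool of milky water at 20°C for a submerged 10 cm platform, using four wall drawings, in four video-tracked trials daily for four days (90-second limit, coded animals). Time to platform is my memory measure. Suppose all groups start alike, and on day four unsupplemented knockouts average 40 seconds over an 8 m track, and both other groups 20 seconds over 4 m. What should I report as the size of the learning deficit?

Report that unsupplemented knockouts took 20 seconds longer to find the platform on day four, 40 versus 20 seconds, or twice as long as either wild types or supplemented knockouts. Give the difference with its 95% confidence interval, calculated from each mouse's mean over that day's four trials, so that n is twelve per group.

Ascorbate shortage could weaken a mouse, and a slower swimmer would take longer even if it knew exactly where to go. Your tracks settle that question. The unsupplemented knockouts cover 8 m in 40 seconds and the others cover 4 m in 20 seconds, so all groups swim at 0.2 m/s. If slow swimming explained the delay, you would see similar track lengths at about half the speed. Instead, the entire extra time is accounted for by an extra 4 m of searching, and latency needs no speed correction.

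Because the groups started alike, the day-four gap represents less improvement with training. The supplemented knockouts match wild types, which points to ascorbate shortage as the cause of the deficit.

For the figure, plot mean latency across the four days for all three groups, with path length alongside. A suitable summary would be: "On day four, unsupplemented knockouts took twice as long to reach the platform (40 versus 20 s) and swam twice as far (8 versus 4 m) at the same speed, and ascorbate supplementation prevented this deficit."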